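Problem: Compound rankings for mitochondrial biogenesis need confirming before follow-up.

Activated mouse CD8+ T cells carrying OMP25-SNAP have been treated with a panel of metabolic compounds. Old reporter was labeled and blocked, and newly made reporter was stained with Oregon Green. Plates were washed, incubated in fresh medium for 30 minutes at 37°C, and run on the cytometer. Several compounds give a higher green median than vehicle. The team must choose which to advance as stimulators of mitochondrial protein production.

**Repeat the measurement with no warm incubation after labeling, and rank on that reading.** Autophagy begins eroding the green signal within 30 to 60 minutes in these cells. A compound that slows clearance can therefore pass as a stimulator, while one that raises both production and clearance can be missed. Equal timing and normalization to vehicle cannot correct unequal rates of loss.

1. Prepare treated cells as before, with tag-negative and freshly blocked controls. Apply 5 µM Oregon Green for 30 minutes at 37°C.
2. Give two or three prompt cold washes, with five-minute spins at 4°C, and split each sample.
3. Run one portion immediately from ice. Work in small batches so that plates do not warm on the loader, and keep any viability stain short and cold.
4. Return the other portions directly to 37°C with 20 nM bafilomycin A or vehicle. Sample at 30, 60 and 120 minutes. Include two hours of 1 µM CCCP to show that loss is detectable.
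5. Compare matching division and old-label gates. Cells low in old label clear new label fastest, so changing their abundance can shift the whole well.
6. Compute S(t) = subset median − time-matched tag-negative median. Rank by S(0), and list retention, S(t)/S(0), beside it.

Advance compounds that raise S(0). An advantage that appears only after warming suggests slower clearance, especially if bafilomycin narrows the gap. Be cautious when both values rise, because reduced turnover before the first reading can also increase S(0).

If initial staining barely exceeds the controls, wash more or lower the dye concentration. As a last resort, use the shortest effective warm rest and verify comparable retention across groups. Do not assume bafilomycin stops all loss. The chilling and subtraction are sensible precautions that have not been optimized, so inspect the controls on every plate.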